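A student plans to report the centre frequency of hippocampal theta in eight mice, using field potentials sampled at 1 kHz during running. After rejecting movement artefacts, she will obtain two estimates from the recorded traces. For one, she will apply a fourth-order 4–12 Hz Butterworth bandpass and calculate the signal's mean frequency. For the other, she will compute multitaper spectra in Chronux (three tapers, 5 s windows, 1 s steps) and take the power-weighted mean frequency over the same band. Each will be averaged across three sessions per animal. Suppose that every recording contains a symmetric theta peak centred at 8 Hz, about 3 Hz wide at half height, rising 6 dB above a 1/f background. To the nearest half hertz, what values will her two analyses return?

Both methods average all the power in the band, so we need to weigh the peak against the sloping background beneath it.

Let's write the background as 1/f. Its area from 4 to 12 Hz is ln 3, about 1.1, and its mean frequency is 8/1.1, about 7.3 Hz. A 6 dB rise makes total power at 8 Hz four times the background, so the peak itself has height 3/8. Treating it as roughly Gaussian and 3 Hz wide, we get an area of about 1.2. The background thus supplies nearly half the power, and the combined mean is (1.1 × 7.3 + 1.2 × 8)/2.3, or roughly 7.66 Hz. To round to 8 Hz, we would need the background's share to fall below about 35%.

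Could the processing separate the two estimates? Three tapers over 5 s smooth by about ±0.4 Hz, symmetrically, which barely moves the mean. The Butterworth softens the band edges but passes nearly the same mixture, so its power-weighted or mean instantaneous frequency should agree within roughly 0.1 Hz. Counting zero crossings would read slightly higher, but that measures root-mean-square frequency.

We therefore expect both analyses to return 7.5 Hz to the nearest half hertz, although the true centre is 8 Hz. Their agreement reflects a shared bias that averaging sessions will not remove. To recover 8 Hz, she should fit the background over a wider range, subtract it in linear power and estimate the centre of the remaining peak.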